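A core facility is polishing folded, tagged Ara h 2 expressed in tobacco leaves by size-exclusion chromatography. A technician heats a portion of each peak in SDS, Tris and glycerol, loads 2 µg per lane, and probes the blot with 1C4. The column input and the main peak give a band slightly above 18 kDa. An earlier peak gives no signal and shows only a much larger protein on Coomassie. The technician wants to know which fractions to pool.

A band requires that the target is in the lane, that it reaches the membrane, and that the antibody recognizes it as prepared. A blank therefore implies absence only when transfer and recognition are secure.

A positive control secures recognition only for material like itself. This matters when natural Ara h 2 from roasted peanuts is run beside a recombinant control. Without reduction, 1C4 can bind the control and miss the natural protein altogether, so such samples need DTT.

Here, every fraction descends from one recombinant preparation made in leaves. The antibody detects that folded form whether or not it is reduced. Moreover, the positive input lane contains the very material that was fractionated, treated with the same buffer, so it demonstrates both transfer and recognition.

With those two requirements met, the remaining variable is whether the target is present. The straightforward reading follows: the main peak contains Ara h 2, and the earlier peak has none detectable, in agreement with the stain. Pool the main peak and leave out the earlier one. There is no need to repeat the blot with reductant.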